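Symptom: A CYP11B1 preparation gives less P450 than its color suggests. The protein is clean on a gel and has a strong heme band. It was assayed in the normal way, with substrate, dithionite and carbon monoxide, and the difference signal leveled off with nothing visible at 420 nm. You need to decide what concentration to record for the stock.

Such readings arise when dithionite reduces only a fraction of the enzyme, as happens with CYP11B1 despite saturating substrate. The rest cannot bind CO and cancels out of the difference spectrum. A level signal without P420 therefore does not show that everything was counted.

To fix this, dilute fresh enzyme to about 1 µM and add 5 mM Cymal-5, omitting substrate. Add fresh dithionite, record a spectrum, and gently introduce CO. Follow the absolute spectrum against an enzyme-free blank until the 448 nm band is maximal. If the 392 nm peak has gone and no 420 nm bump has formed, subtract the pre-CO scan. With a 1 cm path, (ΔA450 − ΔA490) × dilution factor / 0.091 gives the stock in µM.

If conversion remains incomplete, regard that number as a lower bound. Saturate an unreduced aliquot with 400 µM 11-deoxycorticosterone and record A393 × dilution factor / 0.096 instead. This general P450 coefficient can count inactive heme too, so use it only for pure protein that shifts cleanly to high spin.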